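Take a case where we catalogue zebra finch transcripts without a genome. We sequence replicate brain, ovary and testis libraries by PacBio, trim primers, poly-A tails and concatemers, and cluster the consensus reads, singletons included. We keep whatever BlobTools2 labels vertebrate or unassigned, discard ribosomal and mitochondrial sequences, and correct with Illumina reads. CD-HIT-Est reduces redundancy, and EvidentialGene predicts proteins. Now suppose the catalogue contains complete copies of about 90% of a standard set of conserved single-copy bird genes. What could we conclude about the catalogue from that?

The score measures how many expected conserved genes have at least one sequence encoding a protein of approximately full length. Reaching 90% requires broad sampling and reading frames that have largely survived sequencing, correction and clustering. That is plausible here because brain and gonads express a wide range of genes, and long reads often span entire coding regions.

One concern is that retaining singletons and unassigned sequences admits foreign or spurious material. To undermine the score, foreign sequences would have to supply complete matches for many bird genes otherwise missing. Microbial or parasite transcripts would rarely do that, and recognisable ones have been filtered out. Substantial contamination from another vertebrate could, but nothing suggests it in these dissected internal tissues. Singletons probably do contribute fragments, incompletely spliced RNA and occasional chimeras. These could inflate the number of entries considerably, but they would not create thousands of complete conserved proteins.

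A second concern is how well the benchmark represents other genes. Conserved single-copy genes tend to be broadly expressed, so recovery will probably be lower for rare transcripts and genes specific to other tissues or developmental stages. This limits extrapolation without weakening the result itself. The missing tenth could readily reflect low expression, long transcripts or truncated cDNA.

The catalogue can therefore be considered a good, largely complete representation of the conserved protein-coding genes of the zebra finch, with about nine in ten benchmark genes recovered at essentially full coding length. The figure does not mean that 90% of all genes or isoforms are present, or that 90% of entries are genuine, and it does not certify transcript ends. Many genes may score as duplicated simply because several isoforms were retained.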